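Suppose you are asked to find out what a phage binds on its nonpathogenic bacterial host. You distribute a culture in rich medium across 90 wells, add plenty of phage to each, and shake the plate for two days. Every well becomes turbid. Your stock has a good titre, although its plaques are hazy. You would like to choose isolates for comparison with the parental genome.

**Does growth in every well mean that you have mutants?**
Not necessarily, so retest the survivors. Resistant ones suggest too many cells per well. Sensitive ones suggest unsuitable conditions: cells displaying little receptor can escape infection and overwhelm rare mutants.

**What should you change if they are sensitive?**
Change the medium before altering the host genetically. Start rich and minimal cultures at 10⁵ CFU/mL, with and without one phage per cell, and follow optical density for 24 hours. Divide infected curve area by control area, and choose a low ratio with visible clearing. Keep that medium for precultures, selection, purification and retesting. Evidence covers few phages and laboratories report mixed outcomes, so let your own comparison decide.

**How do you then identify the receptor?**
Repeat the selection with 10⁸ PFU and 10⁴–10⁵ cells per 200 µL well, adjusting cell numbers until 20–80 wells stay clear. Streak independent survivors three times, confirm resistance, and sequence them alongside the parent. Receptor mutants should leave nearly all phage unbound, and complementation should restore adsorption and plaquing.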